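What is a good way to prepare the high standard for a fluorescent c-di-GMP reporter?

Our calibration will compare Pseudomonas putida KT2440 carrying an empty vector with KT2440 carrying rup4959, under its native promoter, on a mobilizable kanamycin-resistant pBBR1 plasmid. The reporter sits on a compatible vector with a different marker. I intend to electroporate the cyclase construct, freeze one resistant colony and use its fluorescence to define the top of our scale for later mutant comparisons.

Best answer: Introduce the cyclase plasmid by triparental mating, and sequence it from the clones you bank. In KT2440, some plasmids of this kind reportedly show rearrangements after electroporation that are not seen after conjugation. Resistance only demonstrates the marker, and a standard with a faulty cyclase would distort your entire scale.

For a serviceable recipe, pool 0.75 mL each of overnight reporter strain, E. coli donor and E. coli pRK600 helper. Spin, wash and resuspend in 50 µL of fresh LB. Incubate overnight on a 0.45 µm filter at 30°C, recover in 10 mL of M9, and plate on nitrofurantoin (100 µg/mL) and kanamycin (25 µg/mL), maintaining reporter selection.

Streak about 50 exconjugants on selective LB and look for crinkling after 48 hours at 30°C. Should a later mutant look smooth and dim, check its plasmid, cure it, mate in a new copy and rescore at least 50 clones before blaming its chromosome.

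Define your upper standard with several crinkly, sequence-confirmed exconjugants.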